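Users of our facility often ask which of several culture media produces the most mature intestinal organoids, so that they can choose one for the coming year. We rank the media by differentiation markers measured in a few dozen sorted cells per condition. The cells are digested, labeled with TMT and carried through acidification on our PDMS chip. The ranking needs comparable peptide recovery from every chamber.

Stop the labeling with Tris. In PDMS, the customary hydroxylamine and then formic acid can cause darkening and bubbles, and displaced sample could distort the ranking.

1. Rehearse on an empty chip and check that it remains clear, because the supporting evidence is only qualitative.
2. Add 200 mM Tris, pH 8, at one third of the labeling volume, so that its amine captures unused TMT.
3. Shake for an hour, since mixing alone may take 20 minutes.
4. Match the new volume with 10% formic acid, which acidifies the peptides for desalting.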